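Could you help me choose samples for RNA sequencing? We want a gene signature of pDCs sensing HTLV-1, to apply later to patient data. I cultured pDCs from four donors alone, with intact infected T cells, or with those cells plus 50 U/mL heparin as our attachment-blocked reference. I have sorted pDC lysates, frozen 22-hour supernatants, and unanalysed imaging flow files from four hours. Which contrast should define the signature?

Build the signature from untreated co-cultures against pDCs alone for now, and drop heparin as the blocked reference. Virus on intact infected cells sits in a surface matrix that probably shields it from competition, while heparin may tether that matrix to pDCs. Expect those samples to be more stimulated. Using them as a baseline could cancel interferon genes or reverse their sign.

Support for this is limited, so check your stored material before paying for libraries. Assay type I interferon in the supernatants. From the images, calculate verified conjugates / (conjugates + single pDCs + single infected cells). Compare both readouts within donors.

Next, prepare a better reference using the envelope's receptor-binding domain, and confirm that it lowers interferon. Include uninfected T cells to identify genes induced by co-culture alone. Test a TLR7 agonist with and without heparin too: an unchanged response, alongside extra contacts and interferon in co-culture, would support adhesion.

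Finally, do not label the heparin samples "infection blocked". Transmission may be unchanged and needs its own reporter assay.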